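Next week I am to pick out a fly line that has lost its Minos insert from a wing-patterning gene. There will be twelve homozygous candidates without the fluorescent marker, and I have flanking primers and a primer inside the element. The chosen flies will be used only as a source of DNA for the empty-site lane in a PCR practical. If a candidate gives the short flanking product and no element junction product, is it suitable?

Most people would run the two PCRs and pick from the gel, and that is my inclination too. It would fall short if I needed a control with a working gene, since Minos lines can lose detectable protein despite full excision and normal coding sequence. These flies, however, will only supply template. Their protein has no bearing on the class's gel, and PCR directly answers whether the element has left.

I will run the insertion stock, wild type and a blank alongside, and take a candidate with the empty-site band and no junction band.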